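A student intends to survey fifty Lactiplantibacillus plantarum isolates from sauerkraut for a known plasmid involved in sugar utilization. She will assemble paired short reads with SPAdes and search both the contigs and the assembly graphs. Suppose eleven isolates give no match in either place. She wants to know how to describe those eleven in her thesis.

Question 1. Do two empty searches establish absence?

No. In E. coli Illumina data, SPAdes can drop a complete plasmid from both outputs even when the reads suffice to reconstruct it. Contigs derive from the graph, so the searches are not independent. She should allow for the same loss in her species without assuming the same frequency.

Question 2. How should she look for an overlooked plasmid?

She should remove adapters, trim at Phred 20 and give the read pairs to plasmidSPAdes at default settings. In E. coli, this retrieves about half of the missing plasmids. She then aligns each bin, or predicted plasmid, to the target with QUAST. Recall is aligned length over plasmid length, and precision is aligned length over bin length. A harmonic mean of at least 0.95 adds a carrier to her original positives.

Question 3. What if no bin passes?

That result is inconclusive, so she maps the reads to the target. She writes "likely present" for nearly complete coverage including plasmid-specific regions, and "not detected in the reads" when those regions are uncovered despite good chromosomal depth.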